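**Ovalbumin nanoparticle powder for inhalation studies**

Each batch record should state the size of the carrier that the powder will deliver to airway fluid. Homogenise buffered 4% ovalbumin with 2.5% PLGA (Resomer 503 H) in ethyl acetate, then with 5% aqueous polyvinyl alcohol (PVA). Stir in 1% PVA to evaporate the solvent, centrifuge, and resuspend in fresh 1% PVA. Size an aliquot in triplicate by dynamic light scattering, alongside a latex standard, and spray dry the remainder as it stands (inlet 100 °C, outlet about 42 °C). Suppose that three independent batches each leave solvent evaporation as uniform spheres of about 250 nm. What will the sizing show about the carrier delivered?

If the batch record proved wrong despite tight triplicates and a good latex reading, I would look first at spray drying, because it happens after you take the aliquot. The particles would have to fuse into clusters that no longer separate on wetting, and your sizing could not see that.

These conditions make extensive fusion unlikely. Evaporation keeps the droplets far below the 100 °C inlet temperature, and the dried product approaches only the 42 °C outlet temperature. That is near or slightly below this PLGA's dry glass transition, roughly 44 to 48 °C. Moisture lowers the transition, but softened particles must also touch to fuse. Yours are coated with PVA and dried in a further 10 mg/mL of it, which forms a water-soluble matrix between them. Unless you resuspend so concentrated that PLGA greatly outweighs PVA, I would expect only minor clustering.

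The other error that latex in water would miss is viscosity. Reading the sample in undiluted 1% PVA with water's viscosity entered could inflate the diameter by roughly tens of percent or more. However, a suspension this turbid is normally diluted heavily for light scattering, which makes the error negligible.

The sizing should show a narrow population at about 250 nm, perhaps slightly larger because of the hydrated PVA coat, and that is a reasonable estimate of the carrier released into airway fluid. The powder grains will be micron-sized and govern where the dose deposits, then release the nanoparticles as their PVA dissolves. Record the value as the carrier's hydrodynamic diameter before drying, with its polydispersity. Sizing some fully redispersed powder would document the link, and I would expect close agreement.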